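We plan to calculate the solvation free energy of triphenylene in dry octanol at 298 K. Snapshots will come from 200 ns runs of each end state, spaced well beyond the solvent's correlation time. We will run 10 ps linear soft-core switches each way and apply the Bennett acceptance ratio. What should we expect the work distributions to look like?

Correlated starting structures are the usual concern in octanol, but your spacing takes care of them. I would look at how much liquid must move in how little time. When a change outruns the rearrangement it requires, the old structure persists and then gives way irreversibly, wasting work.

In water, solvent stays inside a growing solute until late in the switch. I suspect octanol chains will do so too. If they do, insertion work will lie far above the true free energy and barely overlap the negated removal work, leaving an unreliable estimate.

Try enveloping distribution sampling on top of your soft cores, with a negative smoothness parameter s and a moving offset E. This couples lagging configurations more strongly, so the cavity should open sooner. From your decoupled (A) and coupled (B) runs, take the mean μ and standard deviation σ of ΔU = U_B − U_A. Set E(λ) = (1−λ)μ_A + λμ_B and start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Count the changing offset in the work, and add E(1) to the A-to-B estimate.

The molecular evidence comes from water, so pilot both paths. If the method carries over, the two distributions should move closer together. If they still barely meet, lengthen the switches.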